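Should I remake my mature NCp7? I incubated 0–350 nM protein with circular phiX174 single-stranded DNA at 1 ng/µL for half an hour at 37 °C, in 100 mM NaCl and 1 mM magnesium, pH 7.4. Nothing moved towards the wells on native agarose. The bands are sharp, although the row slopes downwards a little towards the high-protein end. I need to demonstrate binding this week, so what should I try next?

Keep the protein, because that slope is probably your binding signal. NCp7 compacts dilute circles in magnesium enough to make them outrun free DNA. Your DNA contains about 3 µM nucleotides, so 350 nM gives roughly one protein per nine, where compaction peaks. Repeat with protein-free lanes on both sides to exclude uneven running, and measure the gain in migration. Confirm compact single particles by atomic force microscopy. Forcing DNA into the wells with extra protein, higher concentrations or less salt would demonstrate aggregation, which is a separate step.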